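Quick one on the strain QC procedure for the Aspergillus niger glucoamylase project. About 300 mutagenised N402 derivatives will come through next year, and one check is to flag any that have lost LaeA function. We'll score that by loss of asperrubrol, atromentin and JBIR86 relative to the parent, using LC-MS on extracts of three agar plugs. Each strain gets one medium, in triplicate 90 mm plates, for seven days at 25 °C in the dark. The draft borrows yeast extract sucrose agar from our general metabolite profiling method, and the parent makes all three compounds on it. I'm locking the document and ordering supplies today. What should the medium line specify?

Yeast extract sucrose agar earns its place in general profiling by drawing out as many metabolites as possible, in quantity. A screen for a lost regulator needs two properties: the parent must make the markers, and a strain lacking the regulator must fail to make them. The stated facts establish only the first.

The second is doubtful on this medium. LaeA influences how readily biosynthetic clusters are expressed, but those clusters also respond to carbon, nitrogen, pH and osmotic signals, so dependence on LaeA can be conditional. With about 150 g of sucrose and 20 g of yeast extract per litre, the medium pushes secondary metabolism hard and could sustain production without LaeA. A true mutant would then pass QC, and triplicate plates would simply repeat the error. Czapek yeast autolysate agar, with 30 g of sucrose, 5 g of yeast extract and nitrate, is less likely to override the defect while still supporting good growth and a broad metabolite profile. Its cost is that the parent's signals may be weaker, so absence must be judged against a parent grown alongside.

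The remaining conditions hold up. Seven days at 25 °C gives mature colonies, and constant darkness removes light as a variable. Three plugs from each of three plates should cover local variation when the score is loss of a peak. Mutagenesis could disable an individual pathway, but requiring all three compounds to disappear makes that an unlikely source of false flags. Damage to another global regulator could mimic the phenotype, which is acceptable in a check meant only to flag strains.

Specify Czapek yeast autolysate agar (CYA), keeping the other conditions as drafted. Masking of LaeA loss on yeast extract sucrose is a risk rather than a certainty, and confidence that CYA discriminates better is moderate. Include N402 and a confirmed laeA deletion strain in each batch, accepting the batch only when the parent shows the markers and the deletion strain lacks them.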